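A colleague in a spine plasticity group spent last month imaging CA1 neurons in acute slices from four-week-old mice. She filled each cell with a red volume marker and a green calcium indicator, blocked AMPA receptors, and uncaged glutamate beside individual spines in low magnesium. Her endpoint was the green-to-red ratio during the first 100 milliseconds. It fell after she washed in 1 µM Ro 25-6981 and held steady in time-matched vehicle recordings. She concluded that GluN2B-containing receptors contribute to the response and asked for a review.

Her inhibitor suits the measurement, and her conclusion is reasonable. Ro 25-6981 becomes a poor test when the outcome is NMDA-induced spine shrinkage, which can follow agonist binding to GluN2B without any ions passing through the channel. In that setting the drug lowers current but leaves the structural signal working, so a competitor at the glutamate site, such as conantokin-G, is needed.

Although she images spines and uses a volume marker, her endpoint is the immediate calcium rise. The red dye simply normalizes that signal. Under her conditions, the rise depends on ion flow through NMDA receptors, which is exactly what the drug reduces. She has no reason to repeat the work with another class of antagonist.

She should finish the usual analysis by expressing each response relative to its predrug value and comparing drug with vehicle, using animals as replicates. The stable vehicle recordings argue against rundown. She can report a GluN2B contribution, without assigning all the remaining signal to other subunits, because inhibition is incomplete.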